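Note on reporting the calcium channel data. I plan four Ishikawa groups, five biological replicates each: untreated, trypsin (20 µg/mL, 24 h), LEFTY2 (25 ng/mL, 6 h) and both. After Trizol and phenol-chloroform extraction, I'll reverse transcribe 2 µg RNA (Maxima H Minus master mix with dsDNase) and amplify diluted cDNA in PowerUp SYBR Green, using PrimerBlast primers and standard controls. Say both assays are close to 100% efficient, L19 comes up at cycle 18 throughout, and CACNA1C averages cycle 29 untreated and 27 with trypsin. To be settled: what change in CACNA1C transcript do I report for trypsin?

CACNA1C comes up fairly late, so could contaminating DNA be contributing? To matter, it would have to amplify within a few cycles of the samples. The dsDNase step removes genomic carryover, and the standard no-RT and no-template controls would expose DNA at that level. Any similar background in both groups would also shrink the difference slightly rather than create it. The usual calculation applies.

Untreated ΔCt is 29 − 18 = 11, and trypsin ΔCt is 27 − 18 = 9, giving ΔΔCt = −2. With near-perfect doubling, the ratio is 2² = 4. I will report **an approximately fourfold increase in CACNA1C transcript with trypsin**, normalised to L19, with a confidence interval from the replicate ΔCt values.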